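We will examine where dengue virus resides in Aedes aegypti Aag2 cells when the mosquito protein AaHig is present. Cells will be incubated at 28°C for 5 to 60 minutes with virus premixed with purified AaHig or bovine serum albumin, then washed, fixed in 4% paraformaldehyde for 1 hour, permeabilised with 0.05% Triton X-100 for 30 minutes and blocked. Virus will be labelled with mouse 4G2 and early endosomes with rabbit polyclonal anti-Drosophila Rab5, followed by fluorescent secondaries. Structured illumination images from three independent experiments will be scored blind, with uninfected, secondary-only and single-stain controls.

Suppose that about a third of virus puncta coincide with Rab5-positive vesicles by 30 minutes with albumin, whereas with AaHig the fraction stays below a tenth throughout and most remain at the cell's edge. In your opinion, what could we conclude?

I first wonder whether an antibody against fly Rab5 will mark mosquito endosomes. Rab5 is highly conserved, and a polyclonal recognises several epitopes, so failure is unlikely. The same antibody shows vesicles acquiring virus in the albumin group, and poor recognition could not explain virus staying at the edge only with AaHig.

Next I compare times and sizes. Uptake and delivery to early endosomes take roughly 5 to 30 minutes, so the time course should catch them. Faster passage through Rab5 vesicles could lower overlap, but would leave virus deeper inside the cell. A virion is about 50 nm across and structured illumination resolves roughly 100 nm, against endosomes of several hundred nanometres in a cell roughly 10 µm wide. That is enough to distinguish peripheral from endosomal virus, though not which side of the plasma membrane a particle occupies.

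I would conclude that AaHig retains dengue virus at or near the cell surface and reduces its arrival in early endosomes, with more than threefold lower overlap at 30 minutes and no recovery within the hour. This supports inhibition of entry after attachment. Staining without permeabilisation would show whether the retained particles are still outside.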